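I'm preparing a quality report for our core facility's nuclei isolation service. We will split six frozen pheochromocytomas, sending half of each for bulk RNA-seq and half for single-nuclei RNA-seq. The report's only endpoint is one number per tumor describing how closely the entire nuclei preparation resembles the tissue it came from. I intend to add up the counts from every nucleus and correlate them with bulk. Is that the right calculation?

Sum every nucleus that passes quality filtering, just as you intend. Normal nuclei become a concern when such sums are used to assign bulk-defined subtypes, where they sometimes shift a tumor's placement and labs' differing results call for comparison with a neoplastic-only sum. Your endpoint describes the entire preparation, so those nuclei are part of what you are measuring. Convert the sums and bulk counts to log counts per million, keep the genes expressed in both, and report one correlation for each of the six tumors.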